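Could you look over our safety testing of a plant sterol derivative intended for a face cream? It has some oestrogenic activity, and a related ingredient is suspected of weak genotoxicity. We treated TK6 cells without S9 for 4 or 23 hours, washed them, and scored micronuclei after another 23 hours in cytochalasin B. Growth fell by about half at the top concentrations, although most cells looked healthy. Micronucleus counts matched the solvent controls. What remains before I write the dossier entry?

A micronucleus can form only when a cell divides. Your ingredient slows growth, so many cells may have reached mitosis only after you washed it away. Oestradiol can escape detection on this schedule even at cytotoxic concentrations, and time in clean medium does not replace time with the compound. Hold the entry until you have tested 48 hours of treatment.

1. Seed at 100,000 cells/mL the day before dosing. Treat parallel sets for 4, 23 and 48 hours, giving each its own time-matched controls. The brief treatment stays because some substances act most strongly as a concentrated pulse.
2. Wash each set, then add 4.5 µg/mL cytochalasin B for 23 hours. Harvests fall at 27, 46 and 71 hours after dosing. Keep densities under one million cells/mL and log any dilutions.
3. Count companion cultures that receive no cytochalasin B. Doublings are log2(final count/initial count), corrected for dilution. Relative population doubling is 100 × treated doublings/control doublings.
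4. Find the concentration giving about 50% separately for each duration. For an unfamiliar ingredient, it could be more than ten times lower with longer treatment.
5. Score binucleated cells, preferably in three independent runs. A positive requires a significant, concentration-related rise beyond your historical control limits at acceptable toxicity. A rise at 48 hours alone qualifies, with the duration stated.
6. If nothing rises, examine cell cycle distribution or p21 at the end of treatment. Strong arrest casts doubt on the timing without proving genotoxicity.

Write "negative without metabolic activation" only if all three sets are valid and negative. Explain in the dossier why you exceeded the standard 1.5–2 cell cycles. The support comes from limited work on oestradiol, and the division explanation is unproven, so this is a precaution for your ingredient. Running the durations together will show whether it matters.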